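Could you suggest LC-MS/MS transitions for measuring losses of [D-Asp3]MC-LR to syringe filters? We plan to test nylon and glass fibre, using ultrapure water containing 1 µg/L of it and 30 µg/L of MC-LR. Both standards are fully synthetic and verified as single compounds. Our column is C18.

Ion suppression is the customary worry, but ultrapure water brings almost no matrix. More interesting is that you will identify a minor compound by its signal alone, beside a plentiful relative. Anything sharing that signal gets counted too, much as a soluble intermediate can swell the gel band assigned to the lipid-linked protein LC3B.

For that to happen, a second species must be present. Natural MC-LR can bring isomers of your analyte that lack an Adda backbone methyl, coelute with it and inflate its common fragments. Your two synthetic compounds bring none, and MC-LR itself is 14 Da heavier.

Use the ordinary transitions, quantifying on 981.5 → 135.1 and qualifying on 213.1. Calibrate with your standard, and compare each filtrate with the unfiltered solution.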